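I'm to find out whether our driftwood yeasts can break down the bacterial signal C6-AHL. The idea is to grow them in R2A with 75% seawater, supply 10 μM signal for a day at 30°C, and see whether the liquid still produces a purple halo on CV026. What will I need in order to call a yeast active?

I need the R2A out of the way. It's known from bacterial screens that this medium can cancel the halo with no cells in it, so switching to yeasts won't spare me false positives. I'll pellet 24-hour cultures, remove the broth, and add 0.5 mL of 1× phosphate-buffered saline containing 10 μM C6-AHL. The resuspended cells will shake overnight at 30°C before I test their supernatants. I'll treat yeast-free buffer plus signal identically, and pick yeasts for confirmation only if that tube gives a strong halo.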